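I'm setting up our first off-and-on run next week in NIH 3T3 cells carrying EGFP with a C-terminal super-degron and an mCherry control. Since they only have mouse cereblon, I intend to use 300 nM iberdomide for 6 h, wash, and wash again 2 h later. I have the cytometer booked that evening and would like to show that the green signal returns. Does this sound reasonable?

I would drop to 10 nM, because the dose determines whether the return lasts. At 300 nM, expect a rebound 3 h after washout followed by another fall by 6 h, regardless of your extra wash. Mouse cereblon degrades this reporter almost as fast at 10 nM, and about 70% of the signal should be back within 3 h and still there the next day. Compare EGFP/mCherry with washed vehicle wells at 0, 3, 6 and 24 h. If it dips after 3 h, go lower still.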